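Near-infrared spectroscopy is meant to track oxygen in working muscle. Similar readings at two distances from the light source seem to exclude interference from overlying fat. Yet both light paths cross that fat, which probably makes both understate the fall in oxygen.

Likewise, mouse tissue containing a long proline-arginine repeat protein can stain negative with two different antibodies, although denatured extracts test positive. Both stains need enough accessible target, and the protein possibly folds so as to hide it. In each case, the confirmation keeps the weakness of the original measurement.

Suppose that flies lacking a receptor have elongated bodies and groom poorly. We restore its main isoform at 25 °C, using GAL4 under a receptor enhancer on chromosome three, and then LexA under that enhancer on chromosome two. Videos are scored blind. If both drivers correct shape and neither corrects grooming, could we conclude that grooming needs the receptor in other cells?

Ask what stayed the same between the attempts, because any error it causes will be repeated too. The two drivers are our two distances, or our two antibodies, and the enhancer fragment is what neither escapes. If it impairs grooming, we will underestimate rescue twice and dismiss what may be the right neurons.

A fragment of a gene's own enhancer can indeed disrupt a behavior in otherwise normal flies, masking its rescue while shape recovers fully. This is known for just one fragment, and the mechanism is untested, but we cannot yet invoke other cells.

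Test each driver without an effector in flies with a working receptor, at the rescue's copy number. Score grooming and shape separately against background-matched flies with no driver. Then repeat the rescue with a driver from an unrelated locus, verified to cover the candidate neurons and to be harmless alone, leaving the original fragment out entirely.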